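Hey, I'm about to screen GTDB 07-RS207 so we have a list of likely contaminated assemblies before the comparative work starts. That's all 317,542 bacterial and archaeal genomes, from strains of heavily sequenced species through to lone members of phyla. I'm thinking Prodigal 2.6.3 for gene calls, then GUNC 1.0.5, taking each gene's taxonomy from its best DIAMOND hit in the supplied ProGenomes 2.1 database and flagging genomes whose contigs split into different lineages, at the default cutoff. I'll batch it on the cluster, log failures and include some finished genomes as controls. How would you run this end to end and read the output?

Let's start with what GUNC responds to. Each gene gets the label of its nearest reference, and the clade separation score measures how strongly those labels sort by contig. For well-represented organisms, foreign contigs stand out. Now let's draw a lone member of a phylum absent from ProGenomes. Its genes find no hit or scatter across distant lineages, and a similarly novel contaminant does the same. Clean and mixed assemblies can then both pass. Since GTDB contains many uncultured lineages poorly covered by that reference, this blind spot is large enough to bias our list. Horizontal transfer can cause false flags too, but scattered transferred genes rarely sort by contig strongly enough.

What would our controls show if detection weren't working? A finished, single-contig genome passes anyway, because there are no contigs to disagree. We need to fragment those genomes and make mixtures at, say, 5%, 10% and 20%, including lineages both present in and distant from the reference.

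So we pilot those controls, then run Prodigal with the appropriate genetic codes, preserving contig identities in the protein headers. We feed batches to GUNC using --gene_calls and --detailed_output, and reconcile outputs against all 317,542 accessions. Alongside the default flag, a clade separation score above 0.45, we keep the contamination portion, fraction of genes mapped, hit identity and reference representation score.

We then report three groups: likely contaminated, no chimerism detected with good reference coverage, and not reliably assessable. A representation score below roughly 0.5 is a starting boundary for the last group, to be tuned on our mixtures, and single-contig assemblies belong there too. For poorly represented genomes, we check duplicated markers, composition and read coverage before trusting either a pass or a flag. GUNC's GTDB database can help, although self-hits can hide contamination.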